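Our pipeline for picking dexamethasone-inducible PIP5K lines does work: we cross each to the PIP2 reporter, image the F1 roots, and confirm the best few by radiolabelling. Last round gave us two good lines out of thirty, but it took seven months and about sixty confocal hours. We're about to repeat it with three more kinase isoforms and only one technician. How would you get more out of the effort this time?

I'd drop the crosses and choose lines by radiolabelling. If your reporter is PH(PLC), it can stay cytosolic in Arabidopsis roots despite a large PIP2 rise, so you may be discarding strong lines. Label several old rejects alongside your two good lines to check.

Transform all three constructs directly into Col-0, ideally selecting by seed fluorescence. Tag the kinases with mCherry if you're still cloning.

Collect about thirty T1 plants per isoform. Dip a detached leaf from each in 10 µM dexamethasone overnight and check expression by fluorescence or RT-qPCR, keeping the best ten or so.

Transfer five-day-old T2 seedlings to 10 µM dexamethasone or mock plates and scan them after one to three days. Look for slowed growth, swelling or altered root hairs, and discard lines that are abnormal on mock. Favour 3:1 segregation, and keep good expressers without a phenotype, since isoforms may differ. Include an empty-vector control, since the GVG dexamethasone system can itself stunt growth.

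Radiolabel every remaining line and Col-0, induced and mock, using three replicates of three seedlings and 10 µCi of phosphorus-32 per sample for about 20 hours. Keep lines with normal mock levels whose PIP2 fraction and PIP2/PIP ratio rise reproducibly beyond Col-0's response. Try twofold as a cutoff, adjusting for scatter.

Cross only the winners, to a PI4P reporter such as PH(FAPP1), and image with fixed settings. Loss from the plasma membrane supports kinase activity but doesn't quantify PIP2.

That means more labelling but far fewer confocal hours. Staggering the isoforms by three weeks will keep your technician's workload manageable.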